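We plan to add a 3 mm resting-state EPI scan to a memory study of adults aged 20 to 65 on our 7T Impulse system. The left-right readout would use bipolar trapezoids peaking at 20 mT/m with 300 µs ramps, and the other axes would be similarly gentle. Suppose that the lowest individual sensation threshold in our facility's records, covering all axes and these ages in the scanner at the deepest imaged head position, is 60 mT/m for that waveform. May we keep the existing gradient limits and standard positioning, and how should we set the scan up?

Yes, keep both. The Impulse causes trouble when a protocol drives the left-right axis close to a limit taken from bench tests or simulations. That axis stimulates the nose and forehead at much lower amplitudes in the scanner than either source predicts. Your comparison, however, is with the most sensitive person measured in the scanner itself, at the deepest position and across your ages. A 20 mT/m readout is one third of that person's threshold. Whatever makes the bench figures too high, it has no bearing on this margin.

Set the scan up in the ordinary way.

1. Build the protocol under the existing limits, and leave the scanner's stimulation monitor enabled.

2. Read the final amplitudes and ramp times from the sequence. Confirm that the readout is still 20 mT/m with 300 µs ramps, using the same amplitude convention as the facility's records, since changing bandwidth or field of view can alter the waveform.

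3. Run the sequence on a phantom, and check ghosting, coverage and signal stability.

4. Screen each participant and obtain consent as usual. Provide hearing protection and the call button, and ask them to report any discomfort.

5. Place the head at its standard depth in the RF coil. Moving it 2 cm footward would add about 40 mT/m of left-right headroom that you do not need, and would cost some lower-brain resolution.

6. Acquire the localizer, place the slices, shim, and collect your usual data for distortion correction.

7. Run the resting-state scan, and speak to the participant afterward as you would in any session.

8. Save the protocol with its parameters locked, so that every participant receives the same waveforms.

This scan needs no additional threshold sessions. Go ahead with the current limits and begin scheduling participants.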